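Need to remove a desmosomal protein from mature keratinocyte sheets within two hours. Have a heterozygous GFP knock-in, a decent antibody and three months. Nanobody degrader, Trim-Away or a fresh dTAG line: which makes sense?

I'd make a homozygous dTAG line. A GFP nanobody leaves your untagged allele's product behind, and Trim-Away is hard to deliver evenly without disturbing a mature sheet. Three months is tight but workable in N/TERT or HaCaT cells.

Put FKBP12(F36V) with an HA tag at the terminus that tolerates GFP, starting from parental cells. Allow six to eight weeks to get two or three biallelic clones. Try 100 and 500 nM dTAG-13 or dTAGV-1 for 0.5, 1, 2, 4 and 8 hours, alongside vehicle and treated parental cells.

The main risk is that mature desmosomes protect the protein beyond two hours. Check junctional staining and blot the Triton-insoluble fraction, solubilised in urea/SDS, because a cleared lysate can falsely suggest complete loss. While cloning, try an inducible nanobody degrader in your GFP line to see whether the junctional pool is accessible. Treat induced heterozygotes as a partial-loss group, since destroying built-in subunits can weaken a structure despite the untagged copy. That may not hold for desmosomes, so check adhesion against uninduced sheets.

- The nanobody becomes the better choice if you can tag or disrupt the second allele. Use a ligand-controlled version, since doxycycline induction is generally too slow.
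- Trim-Away suits primary cells if microinjected patches are enough, though you may need extra TRIM21.
- If the junctional pool resists degradation, deplete before the calcium switch, accepting that this tests assembly instead of maintenance.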